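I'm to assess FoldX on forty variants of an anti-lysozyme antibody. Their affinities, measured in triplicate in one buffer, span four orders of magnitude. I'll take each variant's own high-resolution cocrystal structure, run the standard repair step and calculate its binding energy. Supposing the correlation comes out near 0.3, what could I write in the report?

One collection of inputs and one disappointing number make me wonder whether I'd be mistaking a property of the setup for a property of the thing tested. A trapped bead carrying opposing motors can seem to have only one kind, probably because the same patch keeps facing the track. In antibody benchmarks, the corresponding danger is a single program building every variant from a template, so that its errors are charged to the score.

But that requires modelled variants, and each of mine has experimentally determined coordinates. There is no builder to share the blame, and repair is part of using FoldX normally.

I'll run the assessment as planned, correlating energies with RT ln Kd and bootstrapping over variants. I could then report a weak observed correlation for FoldX on these crystal structures, along with its confidence interval.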